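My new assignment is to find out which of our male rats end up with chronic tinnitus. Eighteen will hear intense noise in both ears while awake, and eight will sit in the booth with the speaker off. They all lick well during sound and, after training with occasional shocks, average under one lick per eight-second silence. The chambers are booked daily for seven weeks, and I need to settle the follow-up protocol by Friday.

My first instinct was to stop shocking, so as not to train away the tinnitus. But what would the shams do? Their suppression would weaken, they would pass the baseline cutoff, and crossing it would tell me nothing. Mild, rationed shock should hold them there while leaving the tinnitus-like response visible.

So nothing changes on exposure day. Every rat keeps his own current, and at most half his silent licks are punished, never within the first two seconds. The ceiling remains two shocks for each preceding band and ten for the session.

I will score licks per silent trial by band, dropping lick-free runs that start on a sound trial as inactivity. A chronic case needs one or more bands consistently above the highest of four stable baselines throughout weeks five to seven.

Before trusting those labels, I want flat shams, unchanged licking to sound, and similar hearing thresholds in positives and negatives. Even then I will write “tinnitus-like,” because I cannot verify the percept or exclude relearning in rats that improve.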